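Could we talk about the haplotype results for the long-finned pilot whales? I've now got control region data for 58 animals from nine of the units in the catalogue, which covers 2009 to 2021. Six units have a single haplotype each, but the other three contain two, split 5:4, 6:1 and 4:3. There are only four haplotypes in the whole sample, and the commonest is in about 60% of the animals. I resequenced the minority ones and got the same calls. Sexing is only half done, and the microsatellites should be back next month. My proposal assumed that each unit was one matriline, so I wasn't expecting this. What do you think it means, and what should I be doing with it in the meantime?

Most likely those three units each contain more than one matriline. Resequencing makes calling errors unlikely, and 5:4 and 4:3 look like associated families, which is plausible in pilot whales. The lone animal in the 6:1 unit could be an immigrant, a temporary associate or a mislabelled sample.

The other six units aren't necessarily single matrilines either, because with one haplotype at 60%, unrelated families will often match.

While you wait, I'd do the following:

- Check biopsy records against the identification photographs, starting with that lone animal, since resequencing won't catch sampling the wrong whale.
- Revisit the mixed units' 2009 to 2021 sightings year by year, since catalogue rules that only accumulate links can lump families that are often apart. Find subgroups from association alone, then compare them with haplotypes. A sustained rise from separation to near-constant company suggests a merger, so keep the original units and record its timing. If association just fluctuates, keep one unit and label its subgroups. Even mixing over well-observed years supports a cohesive multi-matriline unit.
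- Finish sexing, mixed units first. Adult females of both haplotypes would rule out visiting males as the whole explanation.
- Shuffle haplotypes among units to test whether unit mates match more often than chance.

When the microsatellites arrive, remove duplicates, then look for mother-offspring pairs and compare relatedness within and between haplotypes in each unit. If that remains ambiguous, whole mitogenomes may split the common haplotype. Mergers and fluctuation can be hard to distinguish, so run kinship tests with any subgroups both pooled and split.

I'd reword the proposal now to ask how far units follow maternal kinship. Your sampling suits that question, and this is already a useful result.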